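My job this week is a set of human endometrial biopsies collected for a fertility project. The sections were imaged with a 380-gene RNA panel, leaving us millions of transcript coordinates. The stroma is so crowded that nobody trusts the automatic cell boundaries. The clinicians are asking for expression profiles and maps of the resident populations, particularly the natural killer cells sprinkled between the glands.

I am tempted to tile the tissue at lymphocyte size, but such sparse tiles can make independent component analysis return one gene per component. It can separate mixed sources, so I will start at 40 µm, where scattered cells can still emerge with several markers together. To verify that for endometrium, I will normalize and fit at widths spanning 10 to 90 µm, standardize each component's loadings, and count genes with |z| ≥ 3. My final width must sit safely above the surge in single-gene components and still distinguish glands from stroma.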